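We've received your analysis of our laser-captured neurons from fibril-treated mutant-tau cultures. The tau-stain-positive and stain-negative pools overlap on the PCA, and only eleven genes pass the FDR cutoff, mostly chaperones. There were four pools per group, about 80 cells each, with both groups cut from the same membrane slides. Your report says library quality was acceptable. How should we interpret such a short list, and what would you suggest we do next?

I would read it as a modest difference between neighbouring neurons that may both be affected, plausibly a protein-folding stress response to inclusions. Overlap on the PCA is expected when few genes change, and four pools per group will mainly detect large, consistent effects, so the short list doesn't show that everything else is unaffected.

The design also narrows the contrast. Both groups saw fibrils, so any shared response cancels out, and stain-negative cells may contain early pathology. In seeded P301S transgenic neurons, diffuse and punctate phospho-tau can be widespread yet hidden by detergent extraction, so check how your slides were stained. Capturing nearby neurites or glia would dilute differences further. Chaperones can respond to handling, but using the same slides makes that less likely, unless one group was always cut first.

Start with the existing data. I'd check that the eleven genes move consistently across all four comparisons, make sure the model accounts for slide or preparation pairing, and compare glial markers between groups. Ranked gene set enrichment on all genes could then reveal coordinated shifts that miss the cutoff.

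At the bench, validate two or three hits by RNAscope with tau co-staining in fresh cultures, including unseeded mutant-tau wells. That shows whether expression tracks inclusion load cell by cell, and whether negative neighbours are really at baseline. Early pathology may not occur in your system, so check seeded and unseeded sister wells with AT8, permeabilising only after paraformaldehyde fixation. If inclusion-free cells stain above the unseeded baseline, collect them separately next time. If you sequence again, add an unseeded group and aim for six or more independent preparations, which will help more than deeper sequencing of these libraries.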